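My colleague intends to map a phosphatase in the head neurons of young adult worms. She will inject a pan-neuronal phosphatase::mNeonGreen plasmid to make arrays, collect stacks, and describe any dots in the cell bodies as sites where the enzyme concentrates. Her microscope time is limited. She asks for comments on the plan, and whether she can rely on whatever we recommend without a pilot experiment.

Most people would first drop to a single copy, but mNeonGreen alone still forms foci in some of these cell bodies then, only more weakly. She can rely on that without a pilot, and on monomeric EYFP (A206K) alone staying diffuse there even when overexpressed. How either tag behaves on her phosphatase isn't established and needs checking. Any mNeonGreen dots need a matched tag-only comparison, and remain possible artefacts until seen with monomeric EYFP or by staining the untagged enzyme. She should build the monomeric EYFP fusion first.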